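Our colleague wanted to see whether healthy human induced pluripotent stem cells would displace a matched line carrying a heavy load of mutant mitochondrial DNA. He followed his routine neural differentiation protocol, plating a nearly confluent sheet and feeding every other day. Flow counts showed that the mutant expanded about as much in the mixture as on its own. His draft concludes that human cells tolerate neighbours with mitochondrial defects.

That conclusion goes beyond what a confluent culture can show. In differentiating mouse embryonic stem cells, defective cells are cleared best when plated thinly. Clearance needs external L-proline, which suppresses the integrated stress response on which they depend. Crowding protects them, with proline exhaustion the likely reason, and infrequent feeding could make that worse. Results are mixed across laboratories even for mouse cells, so he must test whether any of this applies to his human lines.

I recommend a twofold dilution series from his present density down through roughly 20,000 cells/cm², stopping where monocultures become unhealthy. Human cells may reach that limit sooner. He should change a constant volume of medium daily, keeping proline near 0.2 mM, and include mutant-only wells at every density.

Starting on days three and four, he should divide recovered mutant numbers by plated numbers and compute elimination as 1 − (mixed-well expansion / mutant-only expansion). If elimination appears only in thinner cultures, measuring proline in spent medium and replenishing it in dense wells will test the explanation.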